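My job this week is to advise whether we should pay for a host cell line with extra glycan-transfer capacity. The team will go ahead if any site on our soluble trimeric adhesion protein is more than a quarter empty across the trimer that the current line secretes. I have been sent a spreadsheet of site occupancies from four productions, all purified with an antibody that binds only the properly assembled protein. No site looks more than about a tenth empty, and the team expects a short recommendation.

It is tempting to say that we can save the money, but our threshold concerns all secreted trimer, and this spreadsheet covers only what the antibody kept. Capture that depends on folding can lift occupancy by something like 20 percentage points or more. That would turn a tenth empty into roughly a third and reverse my advice. I cannot rescue the data by using sites far from the epitope, since whole molecules are selected, and all four productions went through the same selection.

I need a His-tagged version grown in two or more independent runs. I will send half of each harvest over the antibody and half over nickel, then isolate trimer from the nickel eluate by size exclusion and check it on a native gel. After identical digests, I will calculate vacancy as bare signal divided by bare plus glycosylated signal, and weigh each site's gap between routes against the scatter between runs.

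Simply adding 20 points would be unjustified, because the effect is thinly documented and ours may differ. The measured vacancies in tag-purified trimer will decide my recommendation.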